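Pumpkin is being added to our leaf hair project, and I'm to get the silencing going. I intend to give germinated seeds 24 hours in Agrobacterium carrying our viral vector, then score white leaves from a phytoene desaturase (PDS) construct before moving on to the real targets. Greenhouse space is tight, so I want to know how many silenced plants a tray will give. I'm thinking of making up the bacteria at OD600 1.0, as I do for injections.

I should compare densities before booking space. In a day-long bottle gourd soak with GV3101 and a cucumber green mottle mosaic virus vector, 1.0 bleaches just a quarter or so of seedlings, while 0.4 bleaches about nine out of ten. Pumpkin can be silenced at 0.4, but I have no rate or optimum to rely on and shouldn't bank on good efficiency.

So I'll soak about 30 seeds apiece with PDS at 0.2, 0.4 and 1.0, plus an empty-vector control. Three weeks after sowing, I'll tally living and bleached plants against seeds treated.

Why would a heavier dose work worse in bottle gourd? The cause hasn't been pinned down. Seedling stress or defence responses might be responsible, or the crowded bacteria might leave the seeds short of oxygen. Neither idea lets me predict pumpkin.

If all three batches disappoint, I'll check the inoculum and try peeled seeds. If all three work well, I'll use 0.4. Otherwise I'll take the density with the most bleached plants per seed, and book space from that yield.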